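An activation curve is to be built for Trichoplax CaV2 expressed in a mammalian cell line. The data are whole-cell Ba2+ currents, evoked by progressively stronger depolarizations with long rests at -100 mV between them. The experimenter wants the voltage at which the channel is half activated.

Each sweep advances two things together: voltage and pulse count. Amplitude reflects voltage alone only if pulse count has no effect. Yet Trichoplax CaV2 passes less Ba2+ current with each pulse, even when rests last 60 s. That loss masquerades as voltage dependence and probably makes half-activation look too negative.

Since waiting fails, the sweep itself must change. Record again, placing 50 ms at -200 mV directly ahead of each depolarization, which prevents the loss. Once identical repeated steps give equal peaks, differences along the curve can be attributed to voltage.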